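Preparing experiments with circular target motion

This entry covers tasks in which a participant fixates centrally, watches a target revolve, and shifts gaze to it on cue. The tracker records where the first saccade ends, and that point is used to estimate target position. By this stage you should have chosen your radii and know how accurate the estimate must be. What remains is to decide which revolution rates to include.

Saccades land increasingly far inside an orbit as the target speeds up. At the attentional limit of about 2 rev/s, they can lose nearly half their length on a large orbit, so that limit is a poor guide.

1. Specify the smallest acceptable gain g, defined as amplitude over radius. Accuracy declines gradually, so no natural cutoff exists.

2. Compute the top linear speed as −100 ln[(g − 0.39)/0.56], because gain appears to follow degrees per second more than revolution rate. Gains of 0.90, 0.85 and 0.80 correspond to about 9, 20 and 31°/s.

3. Divide by each orbit's circumference to obtain rev/s, because longer paths need proportionally slower rotation. The widest orbit governs any shared rate.

4. Run a pilot with stationary targets and speeds spanning each ceiling, because the constants and scaling are provisional and cover only 4–12° radii. Extinguish the target as the saccade starts to limit adaptation.

5. Include short saccades when refitting gain and updating the ceilings, because discarding them makes excessive speeds look safe. Do not treat them as perceived positions, since saccade programming seems to be involved.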